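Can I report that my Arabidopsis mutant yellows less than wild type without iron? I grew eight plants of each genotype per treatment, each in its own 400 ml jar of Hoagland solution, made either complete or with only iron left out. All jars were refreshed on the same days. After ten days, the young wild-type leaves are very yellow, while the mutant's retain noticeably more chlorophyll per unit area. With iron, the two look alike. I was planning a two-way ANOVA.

Best answer: Yes, run the ANOVA. Extra greenness can mislead when plants are crowded or when manganese and zinc are both diluted. Iron-starved roots take in those two metals, which appear to deepen yellowing, so plants with a smaller share can look tolerant. Your plants each had 400 ml with only iron omitted, so both genotypes had the same generous supply.

Treat each jar as a replicate and test the interaction between genotype and iron. If it supports the difference you see, report that the mutant develops less chlorosis, giving the effect size and confidence interval.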